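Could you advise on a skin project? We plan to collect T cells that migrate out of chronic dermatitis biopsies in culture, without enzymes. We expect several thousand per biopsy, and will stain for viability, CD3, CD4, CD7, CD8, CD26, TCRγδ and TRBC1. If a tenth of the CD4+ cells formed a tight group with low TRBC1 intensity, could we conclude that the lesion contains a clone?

Most people would ask whether digestion had stripped the surface antigens, but you aren't digesting anything.

My concern is that one measurement would both select the group and vouch for it. Cells chosen for similar brightness always look alike, whatever their ancestry. When the stain also detects just one of two possible forms, a weak signal cannot even tell you which form they carry.

Here TRBC1 would be doing both jobs. In diagnostic specimens, this stain on its own frequently produces false dim subsets, including where there is no T-cell malignancy. The cause hasn't been found. I can only suspect the same in cells cultured from skin, but it could make ordinary dermatitis look like early lymphoma.

You could conclude only that the subset is indeterminate for clonality. As cells are scarce, put TRBC2 in the same tube from the outset. Exclude γδ cells, choose the population by CD4, CD7 and CD26, and aim for at least 200 events. Check that background T cells form two clear populations, and verify the cutoff on benign skin prepared identically. More than 85% of either isoform would then support a clone, while a mixture would not.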